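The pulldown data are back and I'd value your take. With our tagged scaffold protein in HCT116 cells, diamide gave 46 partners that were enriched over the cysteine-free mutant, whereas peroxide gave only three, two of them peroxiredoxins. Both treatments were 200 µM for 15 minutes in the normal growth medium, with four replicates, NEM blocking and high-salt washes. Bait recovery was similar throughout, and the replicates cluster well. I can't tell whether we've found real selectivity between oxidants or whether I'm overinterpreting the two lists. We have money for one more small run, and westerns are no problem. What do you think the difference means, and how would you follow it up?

I suspect the difference mostly reflects effective dose, so I wouldn't claim selectivity yet. Cells, serum and any pyruvate in the medium can clear 200 µM peroxide within minutes, whereas diamide oxidizes glutathione and drives disulfide formation broadly. Check your glucose too, as McCoy's 5A and high-glucose DMEM are both rich in it. High glucose can hide some peroxide-induced disulfides, probably by supplying NADPH to reduce them as they form. The peroxiredoxins fit with either, since they react with peroxide fastest. Timing is the next possibility, because peroxide-induced complexes may have come and gone by 15 minutes. Real selectivity is also plausible, with a peroxiredoxin relaying oxidation to your scaffold.

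First, use the data you have. Plot the diamide fold changes against the peroxide ones for all 46 proteins. A general positive shift with peroxide suggests the same response falling below your cutoff. Values around zero could mean either selectivity or too little oxidant. Test the interaction between bait and treatment directly, since missing one list doesn't establish a difference.

Then do westerns before spending anything. The glucose effect may not hold for your scaffold, so compare your usual cultures with cells grown and treated in 1 g/L glucose, with untreated controls for both. Pilot overnight versus several days of adaptation, since switching to buffer just for the exposure may not help. In serum-free, pyruvate-free medium at each culture's glucose level, try peroxide at 50, 200 and 1,000 µM and diamide at 20, 50 and 200 µM, for 2, 5 and 15 minutes, keeping cell density and volume constant. Follow bait oxidation on nonreducing gels, then blot pulldowns from the best conditions for a peroxiredoxin and three or four diamide partners. Bait-partner bands that collapse with DTT support disulfide linkage. Check Prx-SO2/3 too, because high peroxide can inactivate a relay.

I'd spend the last run on wild-type bait under untreated, peroxide and diamide conditions, all in the same medium and matched for bait oxidation, with four replicates each. The untreated arm shows which partners are actually induced. Include the cysteine-free mutant if you can afford it, or otherwise use it in the validation westerns.

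If the lists converge, it was dose, medium or timing. If they stay distinct, you have a good case for selectivity. If peroxide only ever recruits peroxiredoxins, knock those down and see whether scaffold oxidation falls, as that relay could be the more interesting story.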